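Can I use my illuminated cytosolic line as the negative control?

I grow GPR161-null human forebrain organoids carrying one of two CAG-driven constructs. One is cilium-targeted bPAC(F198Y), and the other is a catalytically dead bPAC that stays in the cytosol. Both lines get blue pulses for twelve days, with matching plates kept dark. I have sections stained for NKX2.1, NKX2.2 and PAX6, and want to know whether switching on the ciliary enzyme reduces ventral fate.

Best answer: Yes, you can. A cytosolic control becomes a problem when it is a working cyclase, strongly expressed and lit for days. Prolonged cAMP production can then dorsalise GPR161-null organoids even though the enzyme is outside the cilium. Your cytosolic protein is catalytically dead, so it makes no cAMP however long you illuminate it. Expect that line to remain about as ventral as the parental mutant.

Go ahead with the ordinary analysis. Count the fraction of progenitors positive for each ventral marker in each organoid, and score PAX6 separately. Within each line, subtract the mean illuminated fraction from the mean dark fraction. Then subtract the dead enzyme's change from the ciliary enzyme's change, and report this construct-by-light interaction with its confidence interval. Use organoids as the replicates and account for differentiation batch. The dead enzyme accounts for effects of the light itself.

A larger drop in the ciliary line would show that activating a cyclase there is sufficient to reduce ventral fate. Word your conclusion that way, since this design does not test an active enzyme elsewhere.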